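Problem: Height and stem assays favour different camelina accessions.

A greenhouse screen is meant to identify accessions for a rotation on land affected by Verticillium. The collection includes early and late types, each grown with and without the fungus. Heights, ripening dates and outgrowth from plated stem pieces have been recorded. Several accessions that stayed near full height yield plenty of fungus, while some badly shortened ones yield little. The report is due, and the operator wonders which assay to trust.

A quick report would dismiss the plates and call the tall accessions resistant, possibly recommending those most open to invasion. Both assays may be right. If late accessions are more stunted but less colonised, good height goes with more fungus, even where different loci govern the traits.

To diagnose this, proceed as follows.

1. Confirm that stems were sampled at the same developmental stage, since shoot invasion can begin around flowering.

2. Tabulate control days to maturity (D), inoculated height divided by control height (H), and colonisation (C).

3. Calculate a = r(H,D) and b = r(C,D). This is the decisive check, because ab is the correlation expected through maturity. Two moderate negative values produce a weak positive trend.

4. Calculate [r(H,C) − ab] / √[(1 − a²)(1 − b²)] and bootstrap accessions. A narrow interval around zero suggests little association beyond maturity.

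Report and select on the two traits separately, with maturity alongside. Support for this pattern comes from limited Arabidopsis work, and Brassica crops can show worse symptoms with more fungus, so let your own coefficients decide. Repeat in another season, and remember that greenhouse stunting may not appear in the field.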